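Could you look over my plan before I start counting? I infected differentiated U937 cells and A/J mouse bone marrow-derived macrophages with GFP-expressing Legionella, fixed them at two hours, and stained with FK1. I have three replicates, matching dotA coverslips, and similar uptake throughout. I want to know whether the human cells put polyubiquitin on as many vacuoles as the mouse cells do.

Your existing coverslips will probably do. Expect roughly 55–80% positive wild-type vacuoles in these hosts. However, FK1 also stains cytosol, which can conceal rings despite equal uptake and consistent replicates. Experience with U937 varies between labs, so test yours.

Compare wild type with dotA in each host, and inspect the cytosol at identical, unsaturated settings. If the controls are clearly distinct, count intact cells. Choose at least 100 vacuoles per replicate independently of FK1, confirm them with a membrane marker, and take your threshold from dotA.

If bright cytosol swamps the wild-type rings, call that sample unassessable and repeat with isolated vacuoles from both hosts. Break cells gently in cold, isotonic, detergent-free buffer containing protease inhibitors and N-ethylmaleimide. Remove nuclei at low speed, spin the supernatant onto coated coverslips, fix, and stain. Confirm that the mouse score holds and dotA stays negative.

A gap that disappears was probably masking. If it remains, exclude loss of fragile vacuoles, then examine timing, membrane damage, and ubiquitination.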